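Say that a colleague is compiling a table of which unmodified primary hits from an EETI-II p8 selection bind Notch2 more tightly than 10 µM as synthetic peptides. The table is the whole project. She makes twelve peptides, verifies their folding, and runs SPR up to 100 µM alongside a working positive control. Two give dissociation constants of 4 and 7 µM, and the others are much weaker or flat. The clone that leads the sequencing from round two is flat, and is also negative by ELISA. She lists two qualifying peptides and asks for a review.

Sequencing counts come from phage that survive repeated capture and amplification, whereas these SPR responses come from free peptide binding to Notch2. The two can disagree, and the table asks about the second.

A dominant clone that fails screening can still be a weak binder with much tighter descendants. That matters when someone is choosing parents for affinity maturation and has only poor confirmed hits. Here no parent is being chosen, and each sequence is being judged as it stands.

Her measurement answers that question directly. For simple binding, the occupied fraction is C/(C+Kd), so a peptide with a Kd of 10 µM would fill about nine tenths of the sites at her top concentration. With folded material and an active surface, a flat trace means that the peptide misses the cutoff, however many reads its phage collected.

The analysis is right as it is. Report the 4 and 7 µM peptides as qualifying, and enter the leading clone as showing no detectable binding up to 100 µM.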